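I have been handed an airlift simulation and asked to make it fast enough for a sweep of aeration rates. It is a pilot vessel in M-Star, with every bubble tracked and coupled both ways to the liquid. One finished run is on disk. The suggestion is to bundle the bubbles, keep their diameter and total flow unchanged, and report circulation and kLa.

The same gas goes in, but does the liquid get the same push? Nothing else drives this loop, so I need to settle that first. A bundle of N pushes N^n times as hard as one bubble, with n being the third-law coupling exponent. Unless our version differs, the default is 0.5. Bundles of 50 would then cost me about half my velocity.

I would hardly see that in kLa, because lingering bubbles supply extra area. So I'll enter n = 1 before choosing a bundle size.

I'll start at 50, which should be several times faster. Going much larger tends to save little more while pulling kLa down. The finished run gives me a reference, and I'll repeat its conditions and compare time-averaged velocity, holdup and kLa one by one. I also want measured circulation and holdup, since individual tracking can miss swarm effects.

My handover should warn that n = 1 may become unstable at plant size. Whoever scales this up must watch the free surface and look for gas fractions above one.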